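A hasty reader blames poor Hedgehog secretion from fly cells on the protein's membrane anchor. Yet overproduced Hedgehog needs cholesterol to mature, and even "complete" medium can provide too little, leaving precursor stuck inside. A standard diet can stop being sufficient once an experiment changes demand or supply.

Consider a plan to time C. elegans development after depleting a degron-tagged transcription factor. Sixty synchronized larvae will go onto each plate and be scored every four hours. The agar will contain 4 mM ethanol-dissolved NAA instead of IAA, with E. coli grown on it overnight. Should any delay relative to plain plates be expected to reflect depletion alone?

The usual diet is again being trusted under unusual conditions. Overproduction raises demand in the fly cells, whereas this additive can lower supply. If bacteria become limiting, as cholesterol does, development will slow and the factor's role will be overstated.

Expect NAA to leave that risk in place. At 4 mM, both free acids from ethanol give poorer lawns than the salt K-NAA from water, although the difference is unquantified and unexplained. Form and solvent are therefore variables even with an identical active ion. Inspect lawns before adding larvae, and pilot developmental timing on both K-NAA and IAA, with ethanol-matched and untagged controls. The two can produce different phenotypes, and neither is always preferable.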